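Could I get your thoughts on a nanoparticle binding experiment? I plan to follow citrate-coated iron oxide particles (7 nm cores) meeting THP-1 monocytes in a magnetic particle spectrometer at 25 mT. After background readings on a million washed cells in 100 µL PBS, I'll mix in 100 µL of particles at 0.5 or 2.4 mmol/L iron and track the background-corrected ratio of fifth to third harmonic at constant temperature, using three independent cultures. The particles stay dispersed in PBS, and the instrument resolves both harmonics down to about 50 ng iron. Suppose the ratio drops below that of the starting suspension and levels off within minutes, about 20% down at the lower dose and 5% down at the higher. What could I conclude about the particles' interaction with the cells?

If binding proved to be the wrong interpretation, the likely culprit would be mixing, which both dilutes the particles and exposes them to anything the cells have shed. Cell-only backgrounds reveal neither effect.

Dilution scales both harmonics equally unless particles interact or the signal approaches background. Here, dispersed cores sit roughly thirty or more diameters apart, and the doses contain 2.8 and 13.4 µg iron, over fifty times the detection limit. Concentration alone therefore cannot plausibly produce a 20% drop.

Shed material could cluster particles away from cells, but it would have to affect at least roughly half a microgram of iron. Freshly washed, intact cells make that less likely than contact with their surface coat, and adding particles to cell-free supernatant would distinguish the two.

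The reasonable conclusion is that particles interact with the cells within minutes, altering their magnetic response, probably through surface binding and clustering. Multiplying each drop by its dose gives similar values, roughly 0.6 and 0.7 µg, consistent with a limited binding capacity that leaves more particles free at the higher dose. Those values are not bound masses without knowing the bound particles' spectrum, and the ratio alone does not establish internalisation.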